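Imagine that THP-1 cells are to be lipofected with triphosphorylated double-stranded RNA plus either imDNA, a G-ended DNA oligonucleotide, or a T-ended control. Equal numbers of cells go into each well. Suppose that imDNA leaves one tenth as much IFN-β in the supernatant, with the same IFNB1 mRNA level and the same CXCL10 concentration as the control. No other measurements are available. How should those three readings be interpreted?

Start from an approximate balance for each cytokine:

Measured protein ∝ producing cells × mRNA per cell × translation per mRNA × fraction released and detected.

Divide the treated value by the control value. For IFN-β, the protein ratio is 0.1 and the mRNA ratio is 1, so the remaining factors multiply to about 0.1.

Normal CXCL10 would clear cell health and translation only if it reliably tracked both. With imDNA in these cells, it does not. Global translation and viability fall, and IFNB1 is caught in the shutdown, yet CXCL10 mRNA remains on polysomes by an unknown mechanism.

Those factors therefore need their own measurements. Assess viability by MTT at 20 hours. For translation, label at 6 hours with 1 µg/ml puromycin for 10 minutes, immunoblot, and divide each lane's puromycin signal by its total protein stain. Run both oligonucleotide conditions beside untreated and cycloheximide-treated cells.

Reduced incorporation with imDNA, against the T-ended control, demonstrates global inhibition. Treat the three readings as probable shutdown, and run both assays before making any claim of specificity.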